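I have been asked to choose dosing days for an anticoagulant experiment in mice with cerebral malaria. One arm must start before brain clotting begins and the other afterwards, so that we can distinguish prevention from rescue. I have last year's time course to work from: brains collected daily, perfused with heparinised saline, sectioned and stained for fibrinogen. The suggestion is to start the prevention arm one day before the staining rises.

The whole schedule rests on that date, so what does it measure? Those sections hold only what withstood a flush. The earliest coagula drift, stick briefly and dissolve, and heparinised perfusion would probably remove them. The date could be several days late, making my prevention arm a second rescue arm. The controls cannot warn me, since they were flushed too.

I need a pilot that sees clots without perfusion. I will give fluorescent fibrinogen 48 and 24 hours ahead, label plasma with Evans blue, and omit heparin. Then I will record 15–45-minute two-photon series through thinned skull in early infected mice and uninfected controls, counting bright moving aggregates separately from fixed plugs. If my first day is already positive, I must go earlier.

Washout has not been tested directly, so I will perfuse and stain those same brains to see whether sections miss what I watched. Imaging covers only superficial cortex, so deeper regions will need unperfused sections.

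I will start prevention before the first coagula appear in the pilot.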